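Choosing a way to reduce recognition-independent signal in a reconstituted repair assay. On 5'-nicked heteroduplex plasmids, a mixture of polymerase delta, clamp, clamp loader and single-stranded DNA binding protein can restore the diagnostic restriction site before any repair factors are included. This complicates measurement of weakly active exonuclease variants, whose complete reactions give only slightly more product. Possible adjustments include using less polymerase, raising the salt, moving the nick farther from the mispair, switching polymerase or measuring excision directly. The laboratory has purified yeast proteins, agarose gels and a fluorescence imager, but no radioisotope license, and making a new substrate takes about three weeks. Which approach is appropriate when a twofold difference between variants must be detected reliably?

First use Msh2-Msh6 without nuclease as your baseline. Msh2-Msh6 suppresses polymerase delta strand displacement through its interaction with the clamp, PCNA, so your four-protein control can greatly overstate the background. Titrate around 1.3 Msh2-Msh6 per PCNA trimer until that lane is nearly blank and wild type still repairs. Score normally migrating product, since displacement leaves a flap that slows one fragment.

Compare initial rates in three independent experiments, including catalytically dead and no-Msh2-Msh6 controls. A twofold dilution series of wild type will show whether you can resolve the difference.

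If background persists, titrate polymerase down in twofold steps, then raise salt in 25 mM steps, watching that weak variants aren't suppressed too. Or measure excision directly:

1. Incubate substrate with Msh2-Msh6, RPA, ATP and each variant, sampling at about 2, 5, 10 and 20 minutes.
2. Deproteinize, linearize, anneal a fluorescent oligonucleotide complementary to the exposed strand near the mispair, and quantify on agarose, normalizing to total DNA.

Alternatively, fill the purified gaps with T4 DNA polymerase, which barely displaces strands. Move the nick only if these fail.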